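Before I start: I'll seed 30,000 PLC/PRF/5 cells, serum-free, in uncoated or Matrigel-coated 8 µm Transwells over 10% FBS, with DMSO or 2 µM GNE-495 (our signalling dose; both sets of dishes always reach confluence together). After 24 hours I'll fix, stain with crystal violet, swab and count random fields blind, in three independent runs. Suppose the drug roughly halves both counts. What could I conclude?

You could conclude that 2 µM GNE-495 reduces serum-directed migration of PLC/PRF/5 cells by about half, and reduces their passage through Matrigel to a similar degree, provided the three runs agree.

My first thought is whether you would simply have fewer living cells, since killing them or slowing their division would also lower the count underneath. But how large would that effect need to be? These cells take very roughly a day and a half to double in full medium, and yours start serum-free and have only 24 hours. Even complete arrest would cost you only about a third of the cells relative to freely growing controls. To get a halving, you would need substantial death as well. Yet your treated and control dishes always reach confluence together at this dose, over a period in which arrest or death on that scale would be obvious. So I'm comfortable reading this as fewer cells crossing.

Next, what do the two kinds of insert tell us? The uncoated one asks cells to attach, move and squeeze through pores. The coated one asks for all of that plus getting through matrix. If both counts halve, the ratio of invading to migrating cells is unchanged. The movement defect is then enough to explain the lower invasion count, and you have no evidence of an additional effect on matrix degradation.

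As for mechanism, GNE-495 inhibits MAP4K4, so the result would fit a role for that kinase in motility, although attributing it to MAP4K4 specifically would take a knockdown or similar evidence.

I'd run it as planned. Average the fields within each insert, treat the three independent runs as your replicates, and report each coating against its own DMSO control, along with the invasion-to-migration ratio and your observation that growth is unaffected.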